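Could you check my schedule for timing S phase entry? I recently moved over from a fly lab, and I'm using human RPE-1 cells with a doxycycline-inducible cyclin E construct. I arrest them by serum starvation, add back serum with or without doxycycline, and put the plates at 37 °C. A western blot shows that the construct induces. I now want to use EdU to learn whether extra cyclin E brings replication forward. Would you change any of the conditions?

Keep the plates at 37 °C and run an ordinary time course. That temperature is a concern when cyclin E is induced by heat in Drosophila salivary glands. For a fly it is a severe shock, and nuclei enter S phase raggedly, probably because transcription restarts unevenly afterward. A 35 °C pulse gives tighter entry there. Your inducer is doxycycline and your cells are at their normal growth temperature, so they have no heat-induced block to recover from. Cooling them would just slow their cycle.

Release all wells together with prewarmed medium. Collect induced and uninduced wells every two hours from about 6 to 24 hours, giving each 10 µM EdU for the last 30 minutes before fixation. Include a well that stays starved, to check the arrest, and parental cells given doxycycline, to check for effects of the drug itself.

Detect the EdU, stain the DNA, and plot the positive fraction against time. Across independent repeats, compare how long each condition takes to reach half of its plateau.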